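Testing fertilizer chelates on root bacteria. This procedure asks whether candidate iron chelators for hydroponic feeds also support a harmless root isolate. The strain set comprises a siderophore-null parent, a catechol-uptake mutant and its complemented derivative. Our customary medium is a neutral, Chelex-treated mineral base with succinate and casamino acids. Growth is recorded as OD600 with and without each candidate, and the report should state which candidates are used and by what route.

1. Check the medium first, because casamino acids can contribute catechol-like iron carriers that Chelex may leave behind. These can feed the parent in the "no chelator" control and hide a candidate's benefit. Inoculate washed parent and mutant into medium with and without hydrolysate, each with and without about 20 µM FeCl₃.
2. Look for a parent advantage that the supplement creates and iron erases, then confirm by complementation. This matters because the effect is known from staphylococci and may not extend to your isolate. A gap that iron cannot close points elsewhere.
3. Leave out the hydrolysate to remove the suspected source. If growth is inadequate even with iron, supply the minimum of filter-sterilized purified amino acids that restores it.
4. Validate the final recipe, since substitution alone proves nothing. Require poor unaided growth and good iron-replete growth from both strains, with a known catechol rescuing the parent alone.
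5. Score each candidate as blank-corrected OD with it minus that without it, so each strain has its own baseline. Assign the catechol route when this gain drops in the mutant and returns on complementation.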